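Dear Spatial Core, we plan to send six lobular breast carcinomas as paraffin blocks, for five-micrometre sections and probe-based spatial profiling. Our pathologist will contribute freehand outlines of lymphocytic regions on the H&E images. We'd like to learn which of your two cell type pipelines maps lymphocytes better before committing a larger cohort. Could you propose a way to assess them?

Thank you for the details. The assessment will rest on a standard in which positives are actively chosen, while no other location gets an individual verdict. Such a standard tends to understate what is present, and comparison with it makes extra sensitivity look like error.

For you, that could mean committing the cohort to the weaker pipeline, simply because the stronger one reports lymphocytes where no line was drawn. Even an entire dense infiltrate can be missing from a pathologist's outlines, so we propose a blinded regrading before calling any unmarked spot negative.

We would take unmarked spots that either pipeline places above its upper quartile plus 1.5 interquartile ranges for that slide. We would shuffle their image crops with an equal number from random other spots, and with examples from inside the outlines. Please nominate a second pathologist to grade these as low, middle or high, seeing neither groups nor predictions, and tell us in advance which grade counts as positive. Disputed spots that grade above the random ones and like the outlined ones would indicate omissions. We would then send you scores under original labels, individually corrected labels, and exclusion of disputed spots, and recommend a pipeline only if all three agree.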